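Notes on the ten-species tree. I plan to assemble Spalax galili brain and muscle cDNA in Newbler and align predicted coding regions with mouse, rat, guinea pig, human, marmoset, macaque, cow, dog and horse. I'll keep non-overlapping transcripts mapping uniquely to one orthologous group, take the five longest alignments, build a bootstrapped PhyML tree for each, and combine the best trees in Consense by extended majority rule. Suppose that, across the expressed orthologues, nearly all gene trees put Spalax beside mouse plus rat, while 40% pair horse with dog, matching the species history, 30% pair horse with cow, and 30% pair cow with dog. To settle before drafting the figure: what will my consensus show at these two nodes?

The easy expectation is that the consensus recovers the commonest grouping at both nodes. Could choosing by length skew it? Long alignments generally give better-resolved trees, and nothing suggests that they favour one pairing. What matters is that I am keeping only five.

Spalax is safe, since almost any five genes will place it beside mouse plus rat. For the other node, treating the genes as independent draws, horse plus dog wins at least three trees about 32% of the time, and a wrong pairing does so about 33% of the time. The remainder, roughly 36%, are 2:2:1 splits, which extended majority rule resolves arbitrarily. Sharing those ties evenly gives only about a 45% chance of the true pairing.

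So my figure will place Spalax correctly, but will show a resolved horse, dog and cow node that is more likely wrong than right. I'll use hundreds of orthologues or more, summarise them with ASTRAL and report gene concordance. Any five-gene figure should show that node as unresolved.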